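To count mycobacteria in drinking water, microbiologists disinfect a sample and plate the hardy survivors. In stagnant, microbe-rich water, however, enough other bacteria survive to dominate the plate. The count is inflated until representative colonies have been identified.

Electrophysiologists seek a brief "resurgent" current in the sodium channel Nav1.9 by changing the membrane voltage. A slower current also develops, probably from channels reopening, so taking the largest signal can report resurgence where there is none. Both methods name a total after one possible contributor.

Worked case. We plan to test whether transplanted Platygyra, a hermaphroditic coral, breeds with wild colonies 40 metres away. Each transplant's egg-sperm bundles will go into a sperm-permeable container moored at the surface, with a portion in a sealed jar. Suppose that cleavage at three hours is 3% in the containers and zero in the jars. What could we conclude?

Cleavage, like growth on agar or peak current, records an event without its origin. Other routes to that event swell the total, especially when the intended route is rare. Here wild-sired embryos correspond to the mycobacteria, and self-fertilised embryos to the other survivors. We could declare the transplants reproductively connected although no wild sperm reached them.

A few percent fertilisation can be entirely selfing even when sealed controls show none. Limited evidence indicates that selfing can begin hours late, probably as gametes age. Timing can separate the channel currents, but here only offspring genotypes establish the source.

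Conclude that outcrossing by three hours is at most 3%, and possibly zero. To go further, rescore both vessels at six hours, rear isolated embryos for about 36 hours, and genotype larvae and adults at several hundred SNPs, allowing each mother to be the father too.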